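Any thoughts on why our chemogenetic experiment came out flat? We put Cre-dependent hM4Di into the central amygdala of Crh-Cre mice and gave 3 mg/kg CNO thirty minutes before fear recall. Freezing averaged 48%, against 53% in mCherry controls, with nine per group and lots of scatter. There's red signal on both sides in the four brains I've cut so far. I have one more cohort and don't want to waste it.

My best bet is that you silenced these cells when they weren't needed. Central amygdala CRH neurons have been linked more convincingly to learning about weak threats, and to flight, than to freezing during recall. Your result is also inconclusive, because nine per group only reliably detects about 1.4 standard deviations, or 21 percentage points if your SD is 15.

After timing, I'd consider these causes:

- Coverage may be patchy. Red signal can be axons or spread into neighbouring nuclei, so cut the remaining brains, count labelled cell bodies blind and plot bilateral coverage against freezing. If only the good hits froze less, fix the targeting and keep the recall design.
- Training may have been too strong or variable. Check baseline freezing and the first few cues separately, since a session average mixes recall with extinction. Treat anything you find as a lead.
- The cells may not have been inhibited. Your dose and interval are standard, so I wouldn't increase the CNO. Make it fresh, and test it on labelled cells in slices if you can. Otherwise, compare Fos in labelled cells after CNO and a stressor in the remaining hM4Di and control mice.

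Do the histology first, since it costs no new animals. If coverage and inhibition hold up, give the last cohort CNO thirty minutes before conditioning, use a mild shock of about 0.3 to 0.4 mA, and test recall drug-free the next day. Check in a few spare mice that this produces around 40% freezing, leaving room for a decrease. Give both groups CNO, habituate them to injections, balance the sexes and set the exclusion rules and main measure beforehand. Aim for about 16 per group, and don't split a small cohort into extra arms.

You can then retrain the same mice and compare CNO with vehicle at recall in counterbalanced order, as a secondary test. If you can't demonstrate inhibition, hold the cohort until you've validated another virus lot.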